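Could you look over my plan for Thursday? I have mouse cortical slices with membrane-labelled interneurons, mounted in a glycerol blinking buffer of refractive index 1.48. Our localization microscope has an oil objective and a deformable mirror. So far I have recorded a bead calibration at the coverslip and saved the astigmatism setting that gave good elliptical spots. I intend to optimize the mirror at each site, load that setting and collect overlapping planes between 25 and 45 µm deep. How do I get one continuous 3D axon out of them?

Your z values come from spot ellipticity, which weakens with depth because higher-order spherical aberration survives correction, even at index 1.48. The saved setting could therefore leave flattened planes that will not join, and recalibration cannot restore sensitivity. Plan to apply more astigmatism as you go deeper. Simulate the point spread function at each depth, removing only the modes your mirror corrects. Find the amplitude that reproduces your coverslip curve of width difference against z. On Thursday, measure depth, correct, apply that amplitude and confirm that spots elongate perpendicularly across focus.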